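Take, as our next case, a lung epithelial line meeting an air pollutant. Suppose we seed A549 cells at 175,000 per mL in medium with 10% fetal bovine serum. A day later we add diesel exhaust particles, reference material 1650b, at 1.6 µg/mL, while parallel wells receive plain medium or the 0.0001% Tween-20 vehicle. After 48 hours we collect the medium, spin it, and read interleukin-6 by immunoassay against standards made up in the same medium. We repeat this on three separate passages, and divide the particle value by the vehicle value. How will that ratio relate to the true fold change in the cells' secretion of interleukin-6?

The detail we notice is that interleukin-6 is measured per volume of medium, with no cell count. If the particles killed many cells, we would have fewer cells secreting, along with injured ones provoking their neighbours, and the ratio would blend toxicity with the response we want.

For that to matter, the dose would have to be substantially toxic. With a few millimetres of medium over the cells, 1.6 µg/mL delivers roughly 0.5 µg per square centimetre, even if everything settles. A549 is a hardy line, and in serum we would expect appreciable killing only at particle concentrations tens of times higher or more. The Tween-20, at about 1 µg/mL, is far too dilute to damage membranes, and it is in the vehicle wells too. We can therefore expect similar numbers of viable cells on both sides of the comparison.

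Our ratio should track the true fold change in secretion accumulated over the 48 hours, within ordinary assay and passage variation. A value of 1.5 would mean that the exposed cells released about 50% more interleukin-6.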